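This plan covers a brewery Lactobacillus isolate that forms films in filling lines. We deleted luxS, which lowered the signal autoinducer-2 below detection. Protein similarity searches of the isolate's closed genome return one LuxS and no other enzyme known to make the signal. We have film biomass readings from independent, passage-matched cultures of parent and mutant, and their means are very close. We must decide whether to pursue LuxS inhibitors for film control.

Compare parent and mutant directly, and drop LuxS if the confidence interval for their difference excludes a useful reduction in film. Use Welch's t interval, with independent cultures as replicates.

A knockout that depletes a product can mislead when a second copy, contributing little to the total, controls the phenotype. This genome encodes just one enzyme for the reaction, so the deletion already covers the family and no further mutants are needed. Findings on such targets vary among labs, so we will check the result under filling-line conditions and limit our conclusion to this isolate.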